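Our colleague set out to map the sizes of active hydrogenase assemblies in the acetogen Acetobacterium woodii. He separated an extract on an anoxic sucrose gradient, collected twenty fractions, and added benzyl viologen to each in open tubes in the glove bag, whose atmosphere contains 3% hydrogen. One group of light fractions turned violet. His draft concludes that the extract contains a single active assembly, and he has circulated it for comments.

The gradient may be sound, but the assay cannot yet support the word "single". The bag's atmosphere was the only source of substrate, and it dissolves to roughly a thirtieth of the concentration that pure hydrogen gives. Assemblies can differ sharply in their response to that limitation. A colorless heavy fraction could therefore hold a major complex, and the violet fractions may simply contain the form that performs best on little hydrogen.

He should repeat the gradient and split every fraction. One half goes into a gas-tight vial with anoxic buffer and 1 mM benzyl viologen, is flushed with 100% H2 at a safely vented station, and stays under that gas until no additional vials develop color. The other half stays under bag gas, with the same protein, dye and incubation time.

The map should come from the pure-hydrogen series. The effect rests on qualitative evidence from one [NiFe] enzyme, so the paired halves must decide whether it matters for his. That map will show what can be active, though not necessarily what works inside cells.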